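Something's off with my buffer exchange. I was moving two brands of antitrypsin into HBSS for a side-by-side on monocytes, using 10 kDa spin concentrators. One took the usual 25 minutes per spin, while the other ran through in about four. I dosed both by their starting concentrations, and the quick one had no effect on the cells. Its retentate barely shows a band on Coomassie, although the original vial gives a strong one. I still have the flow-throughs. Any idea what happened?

The fast concentrator almost certainly had a torn membrane or failed seal, so your antitrypsin is probably in the flow-through. At 52 kDa it should be retained, though check that the unit wasn't a 100 kDa one. Your cells received almost no protein, so that brand remains untested.

1. Run the flow-throughs on a gel beside the original. The first should hold most of the protein.

2. Pool those containing protein and exchange them in a new 10 kDa unit. Spin buffer through it first to catch unusually fast flow.

3. Sterile filter, measure both brands by A280 or BCA, and repeat the comparison at matched, measured concentrations.

If the flow-throughs sat warm or were handled nonsterile, use fresh stock for the monocytes, since filtering won't remove endotoxin.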